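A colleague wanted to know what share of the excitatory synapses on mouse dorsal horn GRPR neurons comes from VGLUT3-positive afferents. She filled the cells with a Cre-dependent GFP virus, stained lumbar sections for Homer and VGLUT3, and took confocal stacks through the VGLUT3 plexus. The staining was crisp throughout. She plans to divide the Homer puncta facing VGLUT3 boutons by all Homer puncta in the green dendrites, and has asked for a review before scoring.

The denominator will be incomplete. Many excitatory synapses on GRPR neurons have barely detectable Homer, although adjacent synapses stain brightly and the cells' Homer1 mRNA is not reduced. Her crisp staining therefore offers no assurance. If the missed synapses favour particular inputs, her fraction could be too high or too low.

She should inject new mice with Cre-dependent PSD95-tagRFP together with the GFP vector, perfuse about 18 days later, and stain for GFP and VGLUT3, leaving red for the tag. Using only dendrites that express both constructs, she should mark tagRFP puncta in spines and shafts with VGLUT3 hidden. She can then reveal it and divide apposed puncta by marked puncta.

Her stacks also need to extend beyond the plexus. For an overall contribution, she should multiply the fraction within that band by the share of the cells' puncta lying there.

Because extra PSD95 can alter synapses, she should confirm that puncta face glutamatergic boutons and compare spine density with her existing GFP-only animals.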